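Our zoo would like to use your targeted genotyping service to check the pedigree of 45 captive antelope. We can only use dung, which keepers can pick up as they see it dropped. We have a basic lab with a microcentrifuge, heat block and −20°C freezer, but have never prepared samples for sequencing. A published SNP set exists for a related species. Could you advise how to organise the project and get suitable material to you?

Dung collected as it drops is well suited to this. I'd suggest washing fresh pellets in lysis buffer and sending us the frozen liquid for extraction. Washing collects the animal's cells from the surface and tends to give more complete genotypes than swabbing or scraping frozen pellets. Start with a pilot, because the method needs checking in your antelope and only some SNPs from a related species will be variable in your herd.

1. Send us the species, SNP publication and studbook, marking uncertain parentages. Include every candidate parent you can, using archived tissue for dead animals.
2. Choose 8 to 12 animals for the pilot, covering different family lines and a known mother and calf.
3. With fresh gloves, promptly put one firm pellet in a wide tube prefilled with our extraction kit's lysis buffer (800 µL of CD1 for PowerFecal Pro). Shake for an agreed time without breaking it, as soaking alone does little, then remove the pellet.
4. Sample each animal on two different days, recording its identifier, date and keeper. Misattributed dung looks like a pedigree error, so skip doubtful piles.
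5. Freeze the washes, including spares, promptly at −20°C. Ship frozen for extraction within a month, leakproof and double-bagged with absorbent material and a sample sheet, after checking permits with us (animal health and possibly CITES).

For soft dung or ambient shipping, roll a moistened synthetic swab over the surface and snap it into about 1 mL of Longmire's buffer or DNA/RNA Shield. Include some in the pilot.

Roughly 100 to 200 informative SNPs usually resolve parentage, although closely related sires may need more. If too few transfer, the fallback is SNP discovery in your species, ideally from banked blood or tissue.

If permits favour sending DNA, your equipment plus a vortexer is sufficient for a spin-column kit. Elute in 50 to 100 µL and include a blank with each batch.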